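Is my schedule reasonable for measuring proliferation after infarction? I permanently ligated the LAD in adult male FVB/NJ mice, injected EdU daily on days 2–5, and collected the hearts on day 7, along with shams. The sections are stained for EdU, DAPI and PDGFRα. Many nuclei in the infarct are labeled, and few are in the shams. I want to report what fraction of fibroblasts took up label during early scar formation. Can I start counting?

Yes, go ahead with the hearts you have. First-week injections cause trouble in this model when the target is the cardiomyocyte. Its DNA synthesis peaks around days 12–15, and because each EdU dose is available only briefly, early dosing gives about a tenth of the peak value or less.

You are counting fibroblasts during early scar formation. Interstitial proliferation is strongest in the first week, so your injections cover the period you care about.

Sample the same section levels in every heart, and outline the infarct, border and remote regions consistently. Within each region, calculate 100 × EdU-positive fibroblast nuclei / all fibroblast nuclei. Check in thin optical sections that each nucleus belongs to a PDGFRα-positive cell, since the infarct is crowded with leukocytes. Then compare ligated and sham animals, using one value per region per mouse.

Report the result as the percentage of day 7 fibroblasts carrying label from days 2–5, which includes the daughters of cells labeled then. You do not need a later cohort.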